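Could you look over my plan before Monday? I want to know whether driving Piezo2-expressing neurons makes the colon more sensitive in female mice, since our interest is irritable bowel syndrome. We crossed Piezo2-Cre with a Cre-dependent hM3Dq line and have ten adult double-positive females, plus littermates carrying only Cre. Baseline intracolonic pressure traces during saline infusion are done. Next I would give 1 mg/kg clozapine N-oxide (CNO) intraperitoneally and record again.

Please do not inject the double-positive females. That dose suits males but can kill females, probably by activating lung afferents. Labored breathing appears even above roughly 0.01 mg/kg, and intrathecal delivery causes it too, so neither adjustment offers an established window.

Use the Cre-only littermates and confine the receptor to colonic afferents. Dilute about 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry into 20 µL of saline. Inject the colonic muscle wall at four sites along 1 cm, about 3 cm from the anus, avoiding the lumen and vessels. After two months, take a fresh baseline, give 2 mg/kg CNO intraperitoneally, and record within one to two hours. Pilot that timing and watch the first animals' breathing. Afterward, confirm mCherry in the T13–L2 and L6 ganglia and its absence from L4.

Prepare males identically as positive controls, analyze each sex separately, and test the sex-by-treatment interaction. Females may show no hypersensitivity despite good expression, which does not justify more CNO. The evidence is limited to one laboratory, so a modest effect remains possible.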